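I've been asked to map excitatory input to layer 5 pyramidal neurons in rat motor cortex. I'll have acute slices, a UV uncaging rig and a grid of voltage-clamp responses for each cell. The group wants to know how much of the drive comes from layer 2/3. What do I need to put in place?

Normally I'd just sum the currents, but uncaging can recruit parvalbumin (PV) inhibition. In mouse somatosensory slices, that hides about a third of the upper-layer input detected under PV silencing. In rats, I need to check. I'll target halorhodopsin to PV cells and confirm that yellow light at least halves fast inhibition without affecting opsin-negative slices. Then I'll interleave light and dark trials, comparing maps and cell-attached spikes from several presynaptic excitatory cells. If either rises beyond repeat-trial scatter, I'll keep silencing and report both maps by layer. Otherwise, I'll use standard maps.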